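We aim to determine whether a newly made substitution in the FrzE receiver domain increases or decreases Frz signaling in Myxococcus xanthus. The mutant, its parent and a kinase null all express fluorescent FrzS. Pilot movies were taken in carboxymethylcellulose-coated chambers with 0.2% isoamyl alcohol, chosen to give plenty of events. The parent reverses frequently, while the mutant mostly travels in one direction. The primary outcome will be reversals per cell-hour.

The pilot cannot establish the direction of the effect. Losing the receiver's inhibition can nearly abolish reversals under strong stimulation, making an overactive pathway resemble a dead one.

The primary analysis will compare all strains at 0, 0.03, 0.06, 0.075, 0.09, 0.15 and 0.2% alcohol, with doses adjusted if our parent plateaus elsewhere. We will impose no saturating fit. A mutant rate above the parent's at low doses and below it at high doses will indicate a lost brake, and we will report both sides of the crossover.

The deciding test will be deletion of the amplifier FrzZ. Excess signal predicts that high-dose reversals recover to about the level of a frzZ single mutant. Insufficient signal predicts no recovery. To exclude alcohol toxicity, we will also compare hyperactive FrzCD with and without the substitution in alcohol-free chambers.

Cells will be imaged every 15 seconds for at least 10 minutes. Frequency will be direction changes with a FrzS pole switch divided by tracked hours. Any over-signaling will be reported as a genetic inference whose mechanism is unresolved.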